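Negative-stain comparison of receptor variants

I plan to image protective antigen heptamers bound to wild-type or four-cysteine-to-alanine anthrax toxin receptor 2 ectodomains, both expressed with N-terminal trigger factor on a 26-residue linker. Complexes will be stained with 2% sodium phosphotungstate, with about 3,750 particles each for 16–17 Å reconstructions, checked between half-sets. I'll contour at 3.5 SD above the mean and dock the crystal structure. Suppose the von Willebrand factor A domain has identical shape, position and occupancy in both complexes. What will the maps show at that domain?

Both maps should show essentially the same density at the von Willebrand factor A domain, a compact lobe on the receptor-binding end of protective antigen that accommodates the docked structure equally well.

Trigger factor could conceivably disturb this, since at roughly 50 kDa it is over twice the domain's mass. To distort the comparison, it would have to sit consistently beside the domain or dominate alignment, and do so differently between variants. However, a flexible 26-residue linker lets it occupy positions spread over several nanometres, so it should average into weak, diffuse density that mostly falls below a 3.5 SD contour. The ordered heptamer, at about 440 kDa, will drive alignment, and both constructs carry the same tag and linker.

The tags should therefore add only some background noise. Expect matching lobes of similar size and position in the two maps, with minor surface differences comparable to those between half-sets and no meaningful difference at 16–17 Å.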